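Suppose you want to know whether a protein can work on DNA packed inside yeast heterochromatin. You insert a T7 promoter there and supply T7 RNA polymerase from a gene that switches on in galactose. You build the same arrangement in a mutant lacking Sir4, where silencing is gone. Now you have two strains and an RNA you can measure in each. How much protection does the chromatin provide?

Your answer will depend enormously on how long the polymerase has been around. Most of you would keep the cells in galactose and harvest at steady state. Do that, and expect only a few-fold difference, even where the initial barrier is on the order of a hundredfold. The block is strong at first, but transcription gradually escapes it. We don't yet know why, although an abundant enzyme may simply catch rare moments when the chromatin opens.

You therefore have to watch the first encounter. Raise the cells on raffinose, which neither induces the polymerase nor holds back induction as glucose does. Once they are in log phase, take a baseline, bring galactose to 2%, and collect cells at half an hour, then at one, two, four and eight hours.

Normalize each reporter measurement to a control RNA, and divide the mutant value by the wild-type value. Look for the window when the mutant is transcribing strongly and the wild type has barely moved, usually around two hours. Confirm by immunoblot that both made similar amounts of enzyme. And whenever you state that ratio, tell us the time that goes with it.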